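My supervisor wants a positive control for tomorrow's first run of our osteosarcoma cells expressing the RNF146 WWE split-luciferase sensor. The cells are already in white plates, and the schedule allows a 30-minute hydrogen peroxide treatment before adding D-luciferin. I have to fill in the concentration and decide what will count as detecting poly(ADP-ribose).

The customary several hundred micromolar would suppress the luminescence and could make me reject a working sensor. Its useful range is only about 12.5–50 µM. I will pencil in 25 µM and bracket it with twofold dilutions covering roughly 3–200 µM, since the limit may differ in our cultures. I also want the matched nonbinding R163A line treated alongside, with each line's mean divided by its own vehicle mean. An increase in the sensor alone counts as polymer. If both lines dim, that is interference, and my first move is less peroxide.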